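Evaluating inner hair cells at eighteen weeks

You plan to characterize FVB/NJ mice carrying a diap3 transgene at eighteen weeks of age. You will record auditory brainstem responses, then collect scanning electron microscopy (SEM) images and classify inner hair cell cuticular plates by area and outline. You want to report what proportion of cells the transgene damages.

Criteria based on young plates may also flag your wild types. In one FVB/NJ colony, wild-type inner hair cell plates are regular at one to two months, enlarged with a small knob by four, and sometimes overhanging supporting cells at six. At four months, two-dimensional SEM area does not distinguish this from diap3-related swelling. Normal aging and subclinical pathology linked to strain or housing are both possible explanations. Occurrence in other colonies is not established, so check yours.

1. Add eighteen-week wild types. This matters most, as it reveals any overlap, although it cannot resolve one. Also collect wild types aged one to two months. Use at least three cochleas per age and genotype, matching colony, processing, cochlear position and viewing angle.

2. Image the controls even if their hearing is good. Mice with altered plates can appear to hear well.

3. Calculate two scores: cells with flagged plates divided by cells examined, and cells with fused bundles divided by cells examined. Do not merge them. In diap3 overexpressors, fusion correlates with reduced brainstem response amplitude, while plate enlargement does not.

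4. Code the images and apply your criteria blind to both wild-type ages. If few plates are flagged in either group, keep ordinary SEM scoring. If many young plates are flagged, review criteria and preparation and repeat. If many older but few young plates are flagged, your criteria detect an age-related change, without identifying its cause. Go to step 5.

5. Cut radial sections at a matched site, such as the 16-kHz region, from both eighteen-week groups. Compare interiors by transmission electron microscopy. Wild-type plates are still homogeneous at six months, while mutant plates at one to two months are displaced or discontinuous. The work is laborious, and it is not established that it separates older groups of equal age.

Continue using SEM for missing cells and clearly fused bundles. If many control plates are flagged, report plate damage from the transgene only with evidence beyond enlargement.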